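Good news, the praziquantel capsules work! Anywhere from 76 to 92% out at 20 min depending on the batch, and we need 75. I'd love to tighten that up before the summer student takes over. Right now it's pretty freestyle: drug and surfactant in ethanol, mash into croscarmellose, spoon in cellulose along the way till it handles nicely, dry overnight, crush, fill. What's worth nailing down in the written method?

Fix the cellulose first, since adding it by feel changes both composition and wetness, and drying it with the drug can alter release. Start by mashing the solution into croscarmellose alone and blending in weighed cellulose after drying and sieving. Using your best batch as the template for the rest, specify:

1. Every ingredient's weight, the ethanol volume and when the cellulose goes in.
2. A fully clear drug solution, with set addition and mixing times.
3. Drying temperature, layer depth and a constant weight endpoint, because drying rate affects crystallisation.
4. A sieve after crushing, say 500 µm, with everything passed through, since coarse lumps release slowly.
5. Capsule type, size and fill weight, without hard tamping.

Adding cellulose last may not always be faster, so first compare both orders and a dry blend. Make three batches the best way, assaying each and testing six capsules, with an extra 10 minute sample to expose differences. Photograph the wet mass for the method, and have the student make one batch from the text alone.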